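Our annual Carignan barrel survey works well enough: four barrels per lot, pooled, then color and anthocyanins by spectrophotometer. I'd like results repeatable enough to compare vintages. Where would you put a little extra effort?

I'd put it into a written, fixed routine for sampling and reading, since small procedural changes can look like vintage effects. Sample at the same time after malolactic fermentation, from mid-barrel before topping, with a similar mix of barrel ages.

Color depends strongly on pH and SO2, so clarify the wine and dilute it tenfold in pH 3.4 model wine containing 0.1% acetaldehyde, then read after an hour. Keep your old method alongside for one season to link the records.

Check the spectrophotometer annually with the same absorbance filter, because a stored reference wine will drift. Spend an afternoon reading the four barrels separately before pooling. That spread shows roughly how large a vintage difference must be before you believe it. Four usually suffice for color intensity, but sulfite-bleaching anthocyanins can need dozens after a year in barrel, because the subtraction magnifies small differences. If yours scatter widely, test whether the pH differential method is steadier before adding barrels.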